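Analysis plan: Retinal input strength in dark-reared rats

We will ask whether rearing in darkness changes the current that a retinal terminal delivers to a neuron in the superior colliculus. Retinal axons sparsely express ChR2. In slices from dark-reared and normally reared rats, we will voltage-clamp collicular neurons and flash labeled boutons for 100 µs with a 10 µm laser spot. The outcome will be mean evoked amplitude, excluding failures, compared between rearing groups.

Amplitudes will come only from the plateau of each terminal's recruitment curve. Dimming the light until half the trials fail can leave late, jittery successes the size of miniature currents, around 40% of the unitary response. The suspected cause is slow depolarization that lets in too little calcium. Comparing such events could conceal a real effect of rearing.

1. At an isolated responsive spot, we will increase pulse energy (power × duration) from below threshold, recording 80–100 trials per level.
2. We will search at least 10 ms after each flash so that delayed events are counted. Failure rate, success amplitude, latency and jitter (the SD of latency) will be plotted separately.
3. We will fit a sigmoid to mean response against energy and divide energies by the half-recruitment value to compare sites. Sensitivity can differ by more than tenfold, which rules out a shared setting.
4. The working energy will be the lowest at which success amplitude and failure rate have both flattened and latency is short and consistent. Some failures may persist. We will go no higher, since the activated area keeps expanding after ChR2 saturates at the beam center.
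5. Isolation will rest on the small spot. At working energy, we will move it in 2 µm steps and require responses to disappear within about one spot diameter. Amplitude growth just above threshold will not disqualify a site, but another step beyond the plateau will flag a possible second fiber.
6. We will compare amplitudes with miniature and electrically evoked currents and confirm block by TTX, although that block alone does not establish normal release.
7. We will compare plateau success amplitudes between groups, accounting for terminals sampled from the same rat.

Evidence for partial release near threshold is limited and mixed, and its mechanism is inferred. We will inspect both groups' curves to learn whether it occurs at this synapse.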